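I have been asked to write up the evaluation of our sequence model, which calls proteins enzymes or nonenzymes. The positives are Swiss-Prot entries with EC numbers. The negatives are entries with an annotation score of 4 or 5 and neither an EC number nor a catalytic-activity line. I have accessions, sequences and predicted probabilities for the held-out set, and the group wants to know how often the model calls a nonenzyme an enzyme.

Before I divide flagged negatives by all negatives, what do I know about these proteins? Only that two fields are empty. The score tells me that an entry has plenty of annotation, and some of that annotation could describe catalysis elsewhere.

If a fraction c of my negatives are enzymes and the model flags a fraction s of them, I will measure (1 − c)f + cs, where f is the true false-positive rate. Supposing c = 0.10 and s = 0.5, a true 2% would read as 6.8%. I cannot borrow test recall for s, since training on similar mislabels may have taught the model to overlook these enzymes.

So the main job is to grade the negatives.

1. For every negative, flagged or not, I will pull names, families, EC and reaction annotations, catalytic Gene Ontology (GO) terms, qualifiers and cautions from our newest release. Where possible, I will recover obsolete entries by exact sequence match to archived records.
2. With predictions hidden, I will apply ordered rules, catching inhibitors, pseudoenzymes and noncatalytic subunits before trusting names.
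3. An explicit EC, reaction or catalytic GO annotation means "enzyme". Name, family or tentative evidence means "likely enzyme". A recognized noncatalytic role without catalytic evidence means "nonenzyme". Insufficient or conflicting evidence means "uncertain". I will read a sample of each and refine the rules.
4. I will tabulate each held-out grade's size, mean probability and fraction flagged.
5. I will report the overall figure as positive calls among proteins lacking enzyme annotation. Next to it goes the rate among supported nonenzymes, with and without the uncertain group, because the supported ones may be easy cases.

Calls enriched in the two enzyme grades would suggest that label errors contribute, while calls on supported nonenzymes are probably the model's fault. Family and GO assignments often come from homology and can share the model's mistakes, so I will not present agreement as proof of activity.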